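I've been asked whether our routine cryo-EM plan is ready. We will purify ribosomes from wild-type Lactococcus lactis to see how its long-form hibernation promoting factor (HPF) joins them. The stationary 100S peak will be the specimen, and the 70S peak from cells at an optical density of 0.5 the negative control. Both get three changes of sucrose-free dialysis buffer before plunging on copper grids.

Sucrose spoiling the contrast would be most people's worry, but three buffer changes cover that. What bothers me is that the control must stay as collected, with nothing holding it there. Reactions run on while samples wait. Even poisoned sediment can keep making carbon dioxide in storage, inflating respiration readings.

Our accumulating product would be dimers, probably formed when ribosomes carrying an HPF pair find vacant partners after the gradient. I'd count those as background and undervalue the real signal.

So the plan needs changing, because dialysed exponential 70S can yield plenty of true 100S particles on grids. I'll request a control strain without HPF's C-terminal dimerization domain. We'll screen both wild-type fractions after dialysis, hand-count pairs, confirm their 30S–30S contacts, and keep the 70S dataset as a possible second supply of dimers.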